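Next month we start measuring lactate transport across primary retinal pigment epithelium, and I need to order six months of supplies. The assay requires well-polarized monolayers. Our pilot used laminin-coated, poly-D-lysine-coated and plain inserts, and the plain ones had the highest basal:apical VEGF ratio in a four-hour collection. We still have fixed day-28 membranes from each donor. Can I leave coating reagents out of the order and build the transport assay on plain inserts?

Hold the order until you have checked membrane polarity. Short VEGF collections can make polarized cells on coatings appear unpolarized, so your pilot could commit the transport work to the wrong surface.

Immunostain cross-sections of the saved membranes for bestrophin-1 (BEST1). Measure fluorescence per unit signal area at each face and take the basolateral:apical ratio, looking for values above one. Buy supplies for the surface with the best average across donors, treating VEGF as secondary. If the differences lie within donor variation, choose by resistance, epithelial appearance and culture success.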